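# Verifying hybrid calls from a small microsatellite panel

## Can a small panel show hybrids where there are none?

Yes. In sister species of mouse lemur, nine microsatellites analyzed with NewHybrids are enough to label pure animals as hybrids, creating an apparent hybrid zone. Here, an animal counts as a hybrid when its probability of belonging to its mitochondrial species is at most 0.5. Roughly a tenth of pure individuals can be miscalled, but the rate is not fixed, and most calls can vanish when you change which animals are analyzed together.

Recurrent mutation giving both species alleles of the same length is a possible explanation that has not been shown. Too few informative loci, a lenient cutoff or poor reference samples could instead be responsible, in which case improving those might suffice.

## How should I confirm a suspected hybrid?

Genotype suspects and pure references of both species at thousands of SNPs. This separates pure animals from recent hybrids in both NewHybrids and Structure.

Also run your microsatellites through Structure with K = 2, including references from single-species sites and flagging animals with at most 0.9 assignment to their mitochondrial species. It makes fewer false calls but can miss about a third of real hybrids, against about a tenth for NewHybrids. Requiring agreement therefore discards some real hybrids. Agreement is not proof either, because Structure can also show false admixture, especially when a site shared by both species is analyzed alone.

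Mitochondria from the other species do not by themselves establish current interbreeding, and finding no recent hybrids does not exclude older gene flow.

## Does this apply to my markers and species?

The problem is known for one panel in one species pair, about 600,000 years diverged. Whether it extends to other taxa, stricter cutoffs, or larger or diagnostic microsatellite panels is not established. The usual microsatellite analysis is reasonable when your panel passes the check below.

## How do I decide whether to trust my panel?

Simulate pure, F1, F2 and backcross individuals from references outside the contact zone; analyze them with your settings. Accept hybridization if false calls are rare, simulated hybrids are recovered, and field calls far exceed the false rate across sample sets. Otherwise, try a stricter cutoff and retype suspects with SNPs. If many simulated hybrids are missed, don't infer isolation.

The R package hybriddetective is a workable way to generate these genotypes. If you cannot run the check, report the animals as putative hybrids and withhold conclusions about interbreeding until you have SNP data.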